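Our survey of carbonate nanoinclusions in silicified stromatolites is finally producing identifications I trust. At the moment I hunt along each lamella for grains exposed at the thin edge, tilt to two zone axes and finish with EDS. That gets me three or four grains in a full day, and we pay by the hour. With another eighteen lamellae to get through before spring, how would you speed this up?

I'd reverse the order, screening by chemistry first and keeping the two-zone-axis treatment for a subset. Hunting and tilting are probably taking most of your day, and the grains you've already identified give you a reference set for a quicker method.

Start each lamella with a HAADF-STEM montage and fast EDS maps, allowing 20 to 30 minutes. Ca, Mg, Fe and Mn stand out against silica, so buried grains become usable too. Try 100 to 200 pA with 10 to 20 µs dwell, summed frames and at least five pixels across the smallest grain of interest. Carbonates decompose readily, so check that a known grain still diffracts afterwards. Group the grains by cation ratios, watching for P and S to exclude apatite and sulfates.

Buried grains may give clean diffraction too. At 200 to 300 kV quartz usually amorphizes faster than siderite, taking its reflections and double diffraction with it. Record textures and any Fe valence first, then illuminate the selected area at ordinary imaging intensity until the quartz spots become a diffuse halo. Other carbonates may not survive this, so test an expendable grain from each group, checking that its spots stay put and no new ones appear. If it fails, keep to exposed grains at low dose for that group.

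Then take one nanobeam pattern from each conveniently oriented grain, using fresh quartz for calibration. Do your full procedure on two or three examples of each compositional group across the survey, anything unusual, and about one in ten of the rest. Pure Ca grains need diffraction to separate calcite from aragonite, and calling something ordered dolomite requires its ordering reflections. Record which level of evidence supports each identification.

If your facility offers 3D electron diffraction, use it in place of zone-axis tilting. A continuous rotation over about ±40 to 50° takes minutes and usually gives the unit cell, provided the grain stays in the beam. For lamellae crowded with inclusions, scanning precession diffraction or 4D-STEM is better, since you cover many grains at once.

Trial this on a finished lamella to see whether it reproduces your answers, then aim for two or three lamellae a day, or roughly six to nine days in all. Decide beforehand how many grains you need from each, and do all the indexing off the clock.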